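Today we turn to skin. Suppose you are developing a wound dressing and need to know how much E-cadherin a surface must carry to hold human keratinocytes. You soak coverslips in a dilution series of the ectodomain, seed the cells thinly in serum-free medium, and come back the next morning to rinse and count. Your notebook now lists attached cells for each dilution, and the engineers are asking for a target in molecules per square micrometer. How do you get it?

Make the background nonadhesive with polyethylene glycol, or PEG. Everything else depends on that. You may think thin seeding and no serum have given you a blank, but cells can grip glass within a day anyway, apparently through proteins they shed. Your counts may then look alike at every dilution, even if the cadherin works perfectly well.

So let's build a better surface, in bench order. First, get glass with hexagonal arrays of gold dots about 5 nanometers across, made by block copolymer micelle nanolithography. Inspect every batch by electron microscopy.

Second, choose spacings, because spacing is now your dose. If each dot holds one protein, the number per square micrometer is 1.155 million divided by the square of the spacing in nanometers. Spacings of 30, 55, 70, 85 and 140 take you from about 1,300 down to 60. Begin near the density in the cell's own membrane, and go down until attachment fails.

Third, cover the glass between the dots with PEG-silane. Fourth, put a thiol-nitrilotriacetic acid linker on the gold and load it with nickel. Fifth, add ectodomain with a His tag at its membrane-proximal end, so that it faces outward. Use 1 microgram per milliliter in PBS, overnight at 4 degrees Celsius. Wash five times, 15 minutes each, and plate with enough calcium for cadherin binding.

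How do you know it worked? PEG alone should be essentially empty, and both antibody staining and cells should end where the pattern ends. Run laminin as your positive control. Run bare glass too, because experience varies between labs, and you need to see how much background your keratinocytes produce.

Finally, plot attachment and spreading separately, and add spacings around any jump or dip. Tell the engineers that your number applies to evenly spaced, oriented protein, since you changed those things along with the background.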